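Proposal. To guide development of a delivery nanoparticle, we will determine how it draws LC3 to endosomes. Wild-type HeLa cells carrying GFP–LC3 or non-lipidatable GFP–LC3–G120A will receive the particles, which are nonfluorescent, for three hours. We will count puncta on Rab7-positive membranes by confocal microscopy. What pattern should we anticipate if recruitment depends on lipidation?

Review. Readers may wonder whether particles could be mistaken for GFP puncta, but these do not fluoresce. I would look instead at the host's own supply of a molecule that seeks the same destination as your probe. A preferred user of limited machinery can shut out a perfectly competent one. Yeast researchers meet this when oleate feeding makes some peroxisomal transporters appear not to import ATP, probably because a fatty acid product competes for them.

Dependence would give punctate GFP–LC3 and diffuse G120A. Unfortunately, so might independence, if untagged lipidated LC3 takes the endosomal sites. You could spend the project trying to prevent recruitment by blocking a reaction that it doesn't need.

I cannot say that particles behave this way. However, with RNA viruses, G120A that stays diffuse in wild-type HeLa cells can form puncta once ATG5 is deleted, possibly through loss of that competitor. Please run both reporters in an ATG5 knockout alongside its parent, with separate vehicle baselines, and show that the knockout has no LC3-II even after chloroquine. Your prediction for dependence should then read that only normal GFP–LC3 in parental cells responds, although particle-containing endosomes still form in the knockout.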